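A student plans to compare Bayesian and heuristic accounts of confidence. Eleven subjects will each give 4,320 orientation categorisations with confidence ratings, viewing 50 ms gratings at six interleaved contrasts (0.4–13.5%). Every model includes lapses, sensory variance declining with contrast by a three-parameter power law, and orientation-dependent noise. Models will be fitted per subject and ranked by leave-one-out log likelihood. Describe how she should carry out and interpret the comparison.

She should fit the models as planned, compare paired leave-one-out scores across subjects, and take a large, consistent advantage as evidence that the winner describes confidence better than the alternatives tested. She should report the mean difference with a bootstrap interval over subjects, plot predicted against observed ratings, and confirm by simulation that the models are distinguishable.

Leave-one-out scoring accounts for differing flexibility, and 4,320 trials give substantial power within each subject. Could the power law decide the ranking by misestimating noise? It would have to miss appreciably at some contrasts, in a way that one model could absorb and another could not. Here three parameters describe just six noise levels, which should fall smoothly with contrast, leaving little room for error. Every model also fits its own version of that curve, with lapses and orientation dependence included. Small residual errors might shift a near tie, but are unlikely to reverse a clear result.

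A heuristic win would therefore mean that subjects adjust their confidence criteria differently from the tested Bayesian rules, while a Bayesian win would support those rules for this task.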